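A model that cannot question one of its assumptions will bend its other numbers to accommodate it.

Geneticists date population expansions from peaks in the distribution of DNA differences. A model allowing one expansion, given two peaks, follows the stronger and can still pass its fit test. Sites with the same history then receive very different dates.

Brain imagers divide resting scans into networks. Allowing too few gives denser connections that agree less between people, probably because distinct signals are forced into one time course. In both fields, a preset count alters the answer.

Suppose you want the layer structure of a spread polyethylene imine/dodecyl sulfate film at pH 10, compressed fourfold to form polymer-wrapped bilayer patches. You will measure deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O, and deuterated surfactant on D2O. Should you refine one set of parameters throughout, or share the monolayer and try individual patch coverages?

Here the preset count is one coverage for three films. Like the date or the connections, the bound-polymer layer can absorb the mismatch, probably thinning if patches are imposed where there are none.

Take the second route. Coverage near 40% in the first two contrasts can be undetectable in the third, although the mechanism is unproven.

1. Simulate each contrast from zero coverage to beyond the expected value.
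2. Start deuterated surfactant on D2O without the bilayer or the polymer beneath it.
3. Share chains, headgroups, bound polymer and patch thicknesses.
4. Fit the underlying surfactant and polymer fractions per contrast, allowing zero.
5. Keep them separate only if this clearly beats the fully shared fit, and report zero as "no extended structures resolved".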